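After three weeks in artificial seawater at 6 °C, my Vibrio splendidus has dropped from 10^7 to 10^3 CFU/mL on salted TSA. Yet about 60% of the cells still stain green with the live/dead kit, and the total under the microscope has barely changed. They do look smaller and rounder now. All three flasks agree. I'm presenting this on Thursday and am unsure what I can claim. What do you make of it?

This looks like entry into the viable but nonculturable (VBNC) state, which is well known in cold, starved vibrios, as is the rounding. You can claim that culturability on salted TSA fell four logs in all three flasks while about 60% of cells retained intact membranes. Call that "consistent with VBNC", because green staining does not prove that cells are alive.

There are three things to check, in this order:

1. Some cells may be injured and killed by peroxide on rich agar. Plate on your usual TSA, the same with 0.1 to 0.5% sodium pyruvate, and marine agar, at about 20 °C. Higher counts would mean your plates were missing survivors, and you could know in two or three days.
2. The stain may overstate viability. Run an isopropanol-killed control in the same seawater, which takes an afternoon and should be red. Later, a direct viable count with yeast extract and nalidixic acid would test whether cells respond to nutrients.
3. The cells may revive on warming, but your remaining culturable cells could simply regrow. Dilute replicate tubes in sterile seawater to below 0.1 CFU each, hold at 20 °C for several days, and look for far more positive tubes than carryover predicts.

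For Thursday, plot total, green and culturable cells per mL on one log axis, and present any unfinished checks as next steps.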